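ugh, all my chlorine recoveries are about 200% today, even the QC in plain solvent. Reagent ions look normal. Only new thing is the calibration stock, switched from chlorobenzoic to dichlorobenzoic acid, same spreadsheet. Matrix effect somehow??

It's almost certainly the chlorine count, since dichlorobenzoic acid has two per molecule. A matrix effect wouldn't double a solvent QC.

Check the direction, though. You'd get 200% if the QC and spikes came from the new stock, with expected values still assuming one chlorine, and were read against an old or correctly calculated curve. If only the calibrants changed, the missed chlorine would give about 50%, so look for an inverted or misplaced factor of two, or a half-strength stock.

Set chlorine molarity to twice the compound molarity wherever the new stock is used, change the molar mass from 156.57 to 191.01, and reprocess. To confirm, inject old and new stocks at equal compound molarity. The new one should give double the signal, and if it doesn't, remake it.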